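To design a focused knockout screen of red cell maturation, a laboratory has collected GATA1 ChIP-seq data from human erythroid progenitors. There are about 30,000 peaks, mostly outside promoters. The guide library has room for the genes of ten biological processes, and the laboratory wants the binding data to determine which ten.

Ranking processes requires turning peaks into genes, and the rules follow from how peaks and links arise.

1. A factor bound at a promoter usually acts locally. Peaks within 5 kb of a start site therefore belong to the nearest gene.

2. Farther out, it often binds enhancers, which are accessible and frequently transcribed. Locate them by pooling DNase sites and CAGE enhancers over cell types, then removing promoter windows.

3. The evidence describes the element itself. Enlarging it to 1 kb passes its targets to flanking DNA and tends to degrade enrichment results, so preserve the boundaries as called.

4. DNA folding lets enhancers skip genes, which is why proximity alone falls short. Regulation leaves traces in contact and shared activity, so accept any target supported by direct ChIA-PET contact, CAGE correlation or DNase correlation, allowing several. Merely sharing a CTCF loop adds little.

5. Those assays sample limited conditions at limited depth, so many working sites have no recorded partner. Deleting them would remove real signal and cancel the benefit of the links. Hence the decisive step is to assign every remaining peak to the nearest start site, leaving no part of the genome unassigned.

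6. Genes holding more sequence catch more peaks by chance. Use Poly-Enrich to adjust for this, and select processes among those with FDR < 0.05.

7. A useful map should recover known functions. For several factors, take their own GO process terms containing 15 to 2,000 genes as positives, and draw equally many unrelated, size-matched negatives. Average F1 = 2TP/(2TP + FP + FN) over ten draws, where TP, FP and FN count true positives, false positives and false negatives. Scores rise with peak count, so compare against nearest-gene assignment on the same peaks by paired Wilcoxon test, then confirm on held-out factors.

This check uses a proxy for regulation and favors coverage. It supports choosing processes without establishing any particular enhancer's target.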